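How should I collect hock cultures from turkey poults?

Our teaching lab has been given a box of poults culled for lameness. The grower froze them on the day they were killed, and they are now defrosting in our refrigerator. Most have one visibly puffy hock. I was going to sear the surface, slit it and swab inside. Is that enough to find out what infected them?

What stands out is that you will be cutting through skin that has been frozen and thawed. Its bacteria may have moved deeper and multiplied, and a moment of searing can miss those in creases. They can then overgrow the pathogen or be mistaken for it.

**Disinfect with 70% alcohol, then flame.** Clean off the litter, apply the alcohol and allow it to evaporate. With the container and used wipes out of reach of the burner, heat the site for 2–4 seconds. Use a fresh sterile scalpel, and touch only the joint lining with your swab.

You might get around half as many mixed plates this way, which still leaves a lot. So give each bird's normal-looking hock the same treatment, and sample it before the puffy one. A species found mainly in swollen hocks is a better suspect than one found equally on both sides, although an unswollen hock can be infected too.

Support for this is modest and comes from pigs. Check it in your birds by dividing mixed cultures by hocks sampled, separately for swollen and normal joints.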